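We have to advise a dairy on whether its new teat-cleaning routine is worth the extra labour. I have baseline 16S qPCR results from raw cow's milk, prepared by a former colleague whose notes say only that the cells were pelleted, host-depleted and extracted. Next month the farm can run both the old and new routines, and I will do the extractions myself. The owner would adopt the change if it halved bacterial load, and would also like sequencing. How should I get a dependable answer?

Collect fresh milk under both routines, and put EDTA into every sample before spinning it. Your baseline is unsafe without knowing how its casein was handled. Milk spun first forms a clot, and a short EDTA treatment afterward gives only around a third or a quarter as much signal, however adequate the dose appears. That exceeds the halving you care about, so mixing orders could invent a benefit or erase one.

Start by bringing 45 mL milk to 30 mM EDTA with 3 mL of 0.5 M stock (pH 8.0) and 2 mL TE. Give it 20 minutes at 13,000 × g and 4 °C, and confirm that the pellet has not clotted. Skim the fat, reduce the supernatant to 1 mL and resuspend. Repellet for a minute at 16,000 × g, keeping 100 µL.

Make this up with 880 µL quarter-strength Ringer's and 20 µL proteinase K (20 mg/mL). After half an hour at 55 °C, spin for five minutes at 5,000 × g and discard the fluid. Digest for 20 minutes at 37 °C with 10 U DNase I in 100 µL magnesium-containing buffer, then inactivate at 85 °C for ten minutes.

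Open the bacteria with half an hour of lysozyme and mutanolysin, half an hour of proteinase K, and bead-beating, then clean up on a column. For sequencing, stay near 20 first-stage and 10 barcoding cycles, pooling reactions if you need more product.

Run qPCR with extraction blanks and diluted templates to check background and inhibition. Subtract the old routine's mean Ct from the new routine's. The fold reduction is (1 + E)^ΔCt, so at an efficiency E near 1, halving appears as one extra cycle.

The order effect is only lightly documented, and its influence on community profiles is untested. You can gauge it by processing replicate aliquots both ways, but do not use that to adjust the old baseline.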